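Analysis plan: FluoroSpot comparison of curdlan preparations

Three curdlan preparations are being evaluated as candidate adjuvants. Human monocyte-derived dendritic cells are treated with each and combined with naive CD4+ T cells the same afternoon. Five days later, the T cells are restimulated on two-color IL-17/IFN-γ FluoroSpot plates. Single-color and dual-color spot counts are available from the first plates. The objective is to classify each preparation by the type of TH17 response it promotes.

Classify a preparation only after testing it with both 3 h and 48 h of dendritic cell priming in matched donors. Same-afternoon mixing precedes the slow activation of TGF-β downstream of dectin-1, so it can make IFN-γ co-secretion dominant where longer priming would make it uncommon.

For each arm, divide dual-color spots by all IL-17 spots, including dual-color ones. Also test short-primed co-cultures containing 20 ng/ml active TGF-β1. If this addition reproduces a fall seen at 48 h, record co-secretion as dependent on the schedule. Every classification will specify its priming time.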